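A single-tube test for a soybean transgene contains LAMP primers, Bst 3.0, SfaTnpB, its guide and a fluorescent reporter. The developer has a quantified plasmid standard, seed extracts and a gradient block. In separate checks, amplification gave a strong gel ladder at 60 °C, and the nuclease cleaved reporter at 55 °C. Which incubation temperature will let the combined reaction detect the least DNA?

Start from how fluorescence arises. While reporter is plentiful, signal above background after time t is approximately

S(t) ∝ ∫₀ᵗ k × E(u) du,

where E is the concentration of functional, target-bound nuclease and k is its cleavage rate in the complete mix.

Amplicon raises E only until the functional nuclease is occupied. Because each enzyme cuts repeatedly, even an amount invisible on a gel can give ample signal. If k or E collapses, however, extra DNA cannot compensate. Trading yield for nuclease activity therefore pays, and the optimum can fall below LAMP's customary 50–65 °C. Activity in isolation supplies only a ceiling, since it omits the other ingredients. The procedure follows.

1. Scan the complete mix at 42, 44, 46, 48, 50, 52 and 54 °C, using about 1,000 copies and matched no-template controls.
2. Rank temperatures by reporter signal minus control. Gels and intercalating dyes track yield and would point too high.
3. Test whether LAMP components reduce cleavage. Supply the nuclease with a fixed amount of heat-inactivated amplicon, alone and with primers, polymerase or both.
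4. If they do, titrate downward. Try one third of the primer concentration and about 30% less polymerase and other LAMP reagents, holding nuclease at 250 nM, guide at 750 nM and reporter at 250 nM.
5. Rescan the cooler settings with template diluted to a few copies per microlitre. Select the one that consistently detects the lowest input in a fixed time with negative controls. Break ties by brightness, and extend the range if an edge wins.
6. Compare with qPCR on seed extracts and closely related non-targets, because cooling may encourage mispriming.

Anticipate about 46–48 °C and 40 minutes. That estimate rests on one enzyme pair, settings below 46 °C are exploratory, and your primers may differ. Whether hotter reactions fail through heat inactivation or excess amplicon remains unresolved.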